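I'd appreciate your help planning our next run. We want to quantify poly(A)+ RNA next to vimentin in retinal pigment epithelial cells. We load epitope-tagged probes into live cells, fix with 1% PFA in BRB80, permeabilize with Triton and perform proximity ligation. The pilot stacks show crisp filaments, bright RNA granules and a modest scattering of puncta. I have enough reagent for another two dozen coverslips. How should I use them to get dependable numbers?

Spend the first coverslips on fixation, because your puncta may be an undercount. PFA can lower RNA–vimentin ligation signal while leaving the staining crisp, and BRB80 does not rescue it. Your probes bind before the cells are fixed, which frees you to use what suits vimentin.

1. Give loaded cells 15 minutes in growth medium.
2. Put one set in methanol for 10 minutes, then acetone for 2 minutes, both at −20 °C, and rinse three times with PBS. Process a parallel set your current way.
3. Titrate your antibodies from two- to twentyfold below their staining concentrations.
4. Give each set an untagged-probe control and a control with vimentin disrupted by 6 mM acrylamide for 4 hours. Both should be nearly blank.
5. Image about 30 whole cells per condition, divide puncta by probe volume, and repeat on another day.

I expect more specific signal with methanol and acetone, at a similar probe volume. If you see that and the filaments are intact, switch. Support across antibodies and cell lines is thin, so let your own ligation counts establish the size of the gain.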